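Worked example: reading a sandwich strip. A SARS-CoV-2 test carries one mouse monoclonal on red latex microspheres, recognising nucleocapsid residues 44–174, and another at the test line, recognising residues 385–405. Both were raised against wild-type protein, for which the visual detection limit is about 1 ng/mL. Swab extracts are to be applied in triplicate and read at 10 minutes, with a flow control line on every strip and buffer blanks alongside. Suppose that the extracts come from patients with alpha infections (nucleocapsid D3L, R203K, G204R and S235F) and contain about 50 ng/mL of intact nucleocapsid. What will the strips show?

A false negative could occur with a good control line and clean blanks, because neither shows that both antibodies recognise the patient's antigen. Working backwards from such a failure leads to the two binding sites, since losing either breaks the sandwich.

The substitutions lie at positions 3, 203, 204 and 235, all outside residues 44–174 and 385–405. Any effect would therefore have to be indirect. Position 3 is in the disordered N-terminal arm, and the other three are in the flexible central linker. They are unlikely to reshape the independently folded RNA-binding domain or the distant C-terminal tail. At about fifty times the detection limit, the signal would also survive a severalfold loss of sensitivity.

Cleavage between the sites would be equally invisible to the controls, but the protein is specified as intact. A hook effect would also escape them, but 50 ng/mL is only about 1 nM, well below the microgram-per-millilitre levels at which this usually appears.

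All three replicates should therefore show a clear red test line and a control line at 10 minutes, much like wild-type protein at the same concentration. The buffer blanks should show only the control line.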